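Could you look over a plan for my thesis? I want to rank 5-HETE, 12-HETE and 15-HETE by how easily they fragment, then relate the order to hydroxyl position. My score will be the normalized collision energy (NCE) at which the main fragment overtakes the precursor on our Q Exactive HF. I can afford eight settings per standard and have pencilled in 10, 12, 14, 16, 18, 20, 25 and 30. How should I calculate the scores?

Change the settings first, because five of yours may return the same spectrum. Mediator intensities on the HF are often constant below roughly NCE 18, so a crossover calculated there could give you a false ranking.

That boundary rests on limited evidence, so run replicates of each isomer at 10, 18 and 20. If 10 matches 18 and 20 differs, continue with 22, 24, 27, 32 and 40. Add lower settings if 10 and 18 differ, and move upward if all three match.

Extract ions within 5 ppm and normalize to each scan's total. Omitting points below the plateau's edge, fit precursor and fragment separately against energy E:

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

Estimate s, δ, μ and σ by least squares from many starts, with σ and E+δ positive, and check the residuals.

Score only crossings above the edge. If a fragment already exceeds its precursor on the plateau, record that crossover as unresolved. Two isomers with unresolved crossovers cannot be ordered against each other by this score.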